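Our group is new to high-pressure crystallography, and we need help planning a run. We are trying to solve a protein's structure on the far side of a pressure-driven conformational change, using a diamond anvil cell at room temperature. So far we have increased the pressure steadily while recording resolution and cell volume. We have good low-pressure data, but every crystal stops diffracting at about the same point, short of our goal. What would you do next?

Park a new crystal overnight well below the pressure where the others failed. Start at about two-thirds of that value, where volume still declines linearly, and allow 12–16 hours. Then check the pressure, continue to your goal, and record data once everything is stable. The lattice seems to need time to change as a unit, so a steady climb can disorder it before any final equilibration begins. Support for this is narrow, so test it on your crystals, lengthening the pause or moving its pressure if the first attempt fails.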